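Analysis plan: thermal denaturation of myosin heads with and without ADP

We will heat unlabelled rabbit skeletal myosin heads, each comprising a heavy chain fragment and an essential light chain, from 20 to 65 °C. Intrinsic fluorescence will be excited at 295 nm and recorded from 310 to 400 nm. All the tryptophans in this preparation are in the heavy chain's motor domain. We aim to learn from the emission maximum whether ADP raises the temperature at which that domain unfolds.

A blue shift will be interpreted as the tryptophans entering a less polar environment during denaturation. That interpretation would be ambiguous for a probe carried by a detachable subunit that is bluer on its own, as the AEDANS-labelled essential light chain is. In this experiment the emitting residues belong to the motor domain, and their shift tracks its unfolding. A departing light chain takes none of them with it, so no free light chain reference is required.

Each spectrum will be corrected with the matching buffer blank, including ADP where present. We will extract the emission maximum by one fixed procedure, plot it against temperature, and fit a sigmoid with sloping baselines. Protein concentration and heating rate will be identical in both conditions, since the heads denature irreversibly and the midpoint is an apparent one.

The outcome will be the difference in midpoint between conditions, with its uncertainty estimated from replicate melts. A reproducibly higher midpoint with ADP will be reported as stabilisation of the motor domain.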